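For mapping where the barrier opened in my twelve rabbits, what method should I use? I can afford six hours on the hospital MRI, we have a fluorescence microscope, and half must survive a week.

I'd use gadolinium-enhanced T1 MRI as the main map in all twelve, then add a fluorescent tracer in the six you sacrifice on the day. That gives you the same measurement in every rabbit, with microscopic confirmation in half.

Six hours allows 30 minutes each, so plan on 20 to 25 and keep the remainder for setup. Anesthetize and place ear vein catheters outside the scanner room. Using a knee or small flex coil, acquire a T1-weighted spin echo or fast spin echo with TR around 500 ms, minimum TE and 1.5 to 2 mm slices. Inject 0.1 to 0.2 mmol/kg gadolinium through an extension line, flush, and repeat at about 5 and 10 minutes without moving the animal or changing the gain. Map percent enhancement against the untreated side. Stagger sonications so that each rabbit is scanned at the same delay, ideally within an hour, because the barrier starts closing early.

For the acute six, give 2% Evans blue at 2 mL/kg intravenously just after sonication. About two hours later, perfuse with saline until the outflow clears, then with 4% paraformaldehyde. Cut frozen sections in the MRI plane, photographing the block face as you go, and look for red fluorescence. Expect a smaller footprint than on MRI, since the dye travels bound to albumin. A lysine-fixable fluorescent dextran is better if you need to match a particular drug's size, though it is expensive at rabbit doses.

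For the survivors, use H&E at one week to check for damage, and spend any spare scanner time confirming closure. If you can't reach the MRI soon after sonication, rely on dye for the acute maps and save your best slots for the survivors.

Try the sequence on a phantom or cadaver first, and ask to split your hours into two or three sessions so that one bad day can't cost you the study.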